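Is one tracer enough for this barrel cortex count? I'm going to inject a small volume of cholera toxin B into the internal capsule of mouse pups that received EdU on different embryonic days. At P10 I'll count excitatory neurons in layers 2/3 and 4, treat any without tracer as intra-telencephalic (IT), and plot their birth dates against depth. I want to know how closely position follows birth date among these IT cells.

One is enough here. The time to worry is when you count deep layers, where small subcortical injections leave the E12.5-born cohort unlabeled, and calling those cells IT could distort the order in which classes appear to be born. You are counting only excitatory cells in layers 2/3 and 4. Those layers contain no extra-telencephalic neurons, so there are none for your injection to miss and for you to misfile. Draw the lower border of layer 4 carefully, call the unlabeled excitatory cells above it IT, and make your plot.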